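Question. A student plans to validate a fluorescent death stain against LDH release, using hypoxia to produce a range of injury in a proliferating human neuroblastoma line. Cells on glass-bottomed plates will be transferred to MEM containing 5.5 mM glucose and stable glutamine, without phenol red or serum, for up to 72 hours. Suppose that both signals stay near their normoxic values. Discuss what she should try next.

Model answer. A medium chosen to suit the measurement also changes the activity of the cells being measured. This matters whenever damage depends on a deficit, because a deficit is set by demand as well as supply. If both fall together, there may be little damage.

Here hypoxia restricts ATP production but leaves glycolysis running. Omitting serum withdraws a stimulus for protein synthesis, one of the largest ATP expenses. This probably explains why neuroblastoma cells can tolerate days of serum-free hypoxia. Both assays could be correctly reporting live cells, and it would be a mistake to reject the stain as insensitive.

Besides checking the chamber seal, she should repeat the exposure with 10% fetal calf serum, using cells that have not been starved. The medium should be equilibrated under 95% N₂/5% CO₂ for about 15 hours and added immediately before hypoxia. Serum LDH is handled by calculating release as 100 × (sample − blank)/(maximum − blank), with cell-free blanks and Triton-lysed maxima for each condition.

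Success is not guaranteed. The effect is known from one line, and other laboratories find that cutting serum increases hypoxic death in some non-neuronal tumour lines. She should therefore compare both media at 24, 48 and 72 hours, with normoxic controls, and validate the stain in whichever gives graded injury.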